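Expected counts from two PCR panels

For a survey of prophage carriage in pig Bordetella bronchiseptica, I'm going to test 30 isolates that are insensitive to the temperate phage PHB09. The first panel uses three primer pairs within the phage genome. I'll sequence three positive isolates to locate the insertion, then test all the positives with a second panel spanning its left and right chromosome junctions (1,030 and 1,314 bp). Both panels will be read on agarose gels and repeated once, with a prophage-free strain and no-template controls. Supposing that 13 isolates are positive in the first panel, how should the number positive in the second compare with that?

The second panel should give the same number, with all or very nearly all 13 isolates showing both the 1,030 bp and the 1,314 bp band.

Most temperate phages insert using an integrase that recombines a particular phage sequence with a matching attachment site in the chromosome. Independent lysogens therefore usually carry the prophage in the same place and orientation, as do isolates that inherited it from a common ancestor. B. bronchiseptica also varies relatively little in sequence, so flanking primers designed from three isolates should work on the other ten.

Junction primers see only one site, so could a copy elsewhere upset the comparison? To lower the count, an isolate would have to carry the phage elsewhere while leaving the usual site empty. Secondary sites are generally used much less efficiently, mainly when the preferred one is missing, and your three sequenced isolates would probably reveal a phage that inserts promiscuously. An additional copy alongside one at the usual site would change nothing, because that isolate would still be positive in both panels.

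Agreement between the panels would mean that 13 of your 30 insensitive isolates, about 43%, carry the prophage integrated at that same locus. It would also confirm that the first panel was detecting true lysogens. The other 17 presumably resist the phage by another route, such as an altered receptor or a defence system.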